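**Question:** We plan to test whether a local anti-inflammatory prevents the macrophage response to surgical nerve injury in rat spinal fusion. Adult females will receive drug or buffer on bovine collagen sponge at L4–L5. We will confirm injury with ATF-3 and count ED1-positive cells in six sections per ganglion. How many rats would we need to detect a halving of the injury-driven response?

**Best answer:** Your calculation assumes that a dummy treatment leaves the underlying response unchanged. If the dummy acts, you will size the experiment around the wrong effect. The "inactive" compound CLR03, for instance, is unexpectedly toxic to serum-free fibroblasts, making its active partner look feeble by comparison.

Your dummy is the buffer sponge, and it inflates the count you are calling injury-driven. A drug that halved only the surgical share would reduce the total by less than half, and you could miss it.

Collagen soaked in buffer can attract macrophages to ganglia and nerves that it probably doesn't touch. Confirming injury with ATF-3 won't show that injury brought them, because surgery alone induces it as strongly with fewer macrophages.

So pilot identical operations with and without the buffer sponge, alongside naive rats. Count ED1-positive cells per area in ganglion and nerve at day 7. Surgery alone may leave little to halve, but if it clearly exceeds naive, base your numbers on half that difference and the between-rat variation, and deliver drug and buffer without the sponge, since a fall in implanted rats could reflect either share.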